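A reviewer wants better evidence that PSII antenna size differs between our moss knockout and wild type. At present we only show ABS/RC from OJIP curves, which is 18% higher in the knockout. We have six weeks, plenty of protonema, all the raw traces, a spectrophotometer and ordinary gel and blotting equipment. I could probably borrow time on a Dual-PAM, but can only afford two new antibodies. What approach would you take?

I'd pair DCMU fluorescence induction with blots, because ABS/RC also rises with inactive centres or reduced connectivity.

On the Dual-PAM, measure thin, matched layers of dark-adapted protonema in about 20 µM DCMU under identical, moderate light. Confirm that more DCMU changes nothing. The reciprocal of the Fv-normalised area above the curve estimates relative functional antenna size. Use at least four independent cultures per genotype.

Buy antibodies against major LHCII and CP47, checking moss reactivity, and compare their ratio using dilution series. Add chlorophyll a/b, which should fall with more LHCII. If the Dual-PAM falls through, use your OJIP instrument at reduced intensity.

First, check your existing traces for K- and L-bands and lower Fv/Fm. These could explain the 18% without a larger antenna, in which case you may need to revise the claim. Since connectivity flattens the early rise, also calculate each trace's curvature constant C (from 50, 100 and 300 µs and 2 ms) and see whether the difference survives multiplying ABS/RC by 1 + C. Report both versions, as the correction is model-dependent.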